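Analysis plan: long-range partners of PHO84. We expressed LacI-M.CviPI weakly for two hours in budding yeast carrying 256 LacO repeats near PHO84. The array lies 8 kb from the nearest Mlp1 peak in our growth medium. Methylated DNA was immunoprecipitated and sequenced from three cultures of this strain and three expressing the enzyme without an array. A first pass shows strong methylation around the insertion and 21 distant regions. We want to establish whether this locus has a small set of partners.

We will analyze the existing strain and report its count as measured. A short list would be suspect if the array sat within about 3 kb of a nuclear pore attachment site, where tethering probably limits its reach. Ours is 8 kb from the nearest one, already in the working range for broad discovery, so no new insertion is planned.

1. We will count reads per nucleosome-depleted region, since fixed bins dilute the signal.
2. We will call gains over the array-free strain at log2 fold change above 0.7 and adjusted P below 0.05.
3. Calls more than 30 kb away or on another chromosome will be classed as long-distance.
4. We will compare the Mlp1-bound fraction of these partners with that of all nucleosome-depleted regions.
5. Selected pairs will be tested by targeted 3C.

If the final list remains short, we will conclude that this locus has few partners detectable by this assay in this medium. The 8 kb spacing will appear beside the count so that others can compare similarly placed arrays.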